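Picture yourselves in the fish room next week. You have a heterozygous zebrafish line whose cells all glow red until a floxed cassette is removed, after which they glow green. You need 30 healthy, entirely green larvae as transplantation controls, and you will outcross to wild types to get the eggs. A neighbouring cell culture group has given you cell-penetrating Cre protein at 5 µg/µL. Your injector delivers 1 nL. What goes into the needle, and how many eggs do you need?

The colours you see in a larva are a record of what happened in its early cells. A cell that excises the cassette passes the change to its descendants, and a cell that escapes leaves a red patch. With mRNA, translation keeps making fresh Cre. With protein, what you inject is all there will ever be, and that is probably why you need so much.

So remember one nanogram of TAT-Cre. You will be tempted by 50 or 100 picograms, because that feels gentle, and you will see no green. At half a nanogram, expect mostly patchwork. At one, about two thirds of carriers should be both healthy and fully switched. If you must guess, guess towards two. Ten converts thoroughly, but you lose about half your embryos.

Now for the arithmetic. Nanograms divided by nanolitres gives micrograms per microlitre, so you load 1 µg/µL. Check the lot label, then mix one part stock with four parts ultrapure water, on ice, that morning. Thirty larvae divided by a yield of two thirds is 45 carriers. Make it 60 for safety, and since half your eggs lack the reporter, inject 120.

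Go straight into the cell while there is only one. Please don't count on the tag to bring protein in from the chorion, because that gives no conversion.

Four days later, put the larvae next to uninjected and mock-injected siblings. You want uniform green with no red left, since a mosaic is green too. If they look well but are mostly patchy, double the dose. If clearly more are dead or malformed than among the controls, come down.

I should say that our knowledge is limited to one lot and one reporter, read by fluorescence. Real doses might be twice the nominal ones, and we don't know where between one and ten nanograms harm begins. With borrowed protein, try 0.5, 1, 2 and 5 ng, and take the best yield.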